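When does a sensible default become a handicap? Gentle trimming of sequencing reads suits some programs that assemble them into transcripts. Give the same reads to SOAPdenovo-Trans and it recovers far fewer genes than it could, probably because leftover errors or adapters trouble it more.

Medaka fish eggs are customarily injected in the cytoplasm. Two DNA constructs that yield equal protein there differ widely when injected into yolk, possibly because one is especially active around it. In both cases, custom hides what a candidate can do.

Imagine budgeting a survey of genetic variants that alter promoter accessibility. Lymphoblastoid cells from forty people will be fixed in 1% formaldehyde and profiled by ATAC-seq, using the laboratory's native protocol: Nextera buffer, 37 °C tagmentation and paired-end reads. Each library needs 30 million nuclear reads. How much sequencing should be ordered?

The budget assumes that a setting transfers between preparations, yet borrowed settings often shortchange the borrower. Fixed nuclei resemble the fussier assembler, and 37 °C the customary injection site. The survey would pay for needlessly weak promoter signal.

Settle temperature first. Tagmentation, which cuts and tags open DNA, gives about 1.5 times the enrichment at transcription start sites at 55 °C in fixed nuclei, though native nuclei lose by it. Use 55 °C for 30 minutes, accepting slightly less enhancer coverage and more mitochondrial reads. Measure that mitochondrial fraction in a pilot, then divide 30 million by one minus it. If half are mitochondrial, order at least 60 million reads per library.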